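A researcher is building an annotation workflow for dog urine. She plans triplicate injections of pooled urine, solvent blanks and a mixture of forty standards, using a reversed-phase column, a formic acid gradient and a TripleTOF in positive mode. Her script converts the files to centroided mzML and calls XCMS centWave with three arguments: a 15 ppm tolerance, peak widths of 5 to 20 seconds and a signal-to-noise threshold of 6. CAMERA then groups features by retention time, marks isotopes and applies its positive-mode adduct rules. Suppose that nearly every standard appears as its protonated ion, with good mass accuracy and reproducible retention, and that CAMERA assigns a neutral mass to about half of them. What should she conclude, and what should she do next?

Recovery of nearly all the protonated ions, with accurate masses and stable retention, argues against faulty calibration, poor chromatography or badly chosen peak widths. Assigning a neutral mass demands more, because CAMERA needs at least two related ions, such as the protonated and sodiated forms. A formic acid gradient favours protonation, so some standards may simply have no partner to find. Half could therefore be the true ceiling, but that reading assumes the weaker ions survived peak picking.

They may not have. Setting three arguments leaves centWave's prefilter at its default, which discards any mass trace lacking three scans with an intensity of at least 100. That is an absolute number, suited to the intensity scale of the instruments on which the algorithm was developed. TripleTOF data can sit on a much lower scale, depending on acquisition and centroiding, so a clean adduct peak may never reach 100. It would be removed before the signal-to-noise test, while the strong protonated ion passed and made the workflow look healthy. The risk would be greater in urine, where many metabolites are faint.

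Other explanations fit less well. The positive-mode rules already cover the usual sodium, potassium and ammonium adducts, and retention grouping is unlikely to separate ions from the same eluting compound. Coelution could confuse a few assignments, but hardly half of a forty-compound mixture. The prefilter is a plausible cause, though the results so far cannot distinguish it from a real absence of adducts.

She should conclude that detection of the main ions works, and leave CAMERA's rules alone. Next she should reprocess the existing standards and blanks with the prefilter lowered to about c(3, 10), holding everything else fixed. If coeluting adducts appear in the standards but not the blanks, and correct neutral masses increase, she should adopt that setting for urine. If little changes, the unassigned standards probably yield only one usable ion species, and she can proceed as planned.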